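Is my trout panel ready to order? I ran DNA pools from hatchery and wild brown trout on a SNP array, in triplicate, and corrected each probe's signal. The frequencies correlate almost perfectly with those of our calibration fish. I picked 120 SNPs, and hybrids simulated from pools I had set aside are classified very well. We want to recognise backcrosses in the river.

Not yet. Pools can exaggerate Fst despite excellent correlation, possibly because rare shared alleles read as absent, and your reserved pools share that bias. Inflation could be roughly 5 to 15 percent, but evidence is thin, so measure yours: type the same fish individually and pooled, then compare Fst against one reference population. Replace pooled zeros and ones with 0.025 and 0.975 initially. Shift the populations' frequencies toward each other until panel Fst drops by at least your measured inflation. Simulate again, and order if power remains adequate.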